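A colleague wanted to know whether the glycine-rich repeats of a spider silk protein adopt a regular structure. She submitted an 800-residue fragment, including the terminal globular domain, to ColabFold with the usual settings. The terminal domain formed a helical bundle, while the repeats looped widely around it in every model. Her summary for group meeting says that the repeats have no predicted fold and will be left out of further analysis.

Such pictures often arise when the default MMseqs2 search aligns the globular domain but hardly any of the repeats, leaving every model equally uninformed. Her exclusion is therefore premature. She should plot alignment depth per residue and, if the repeats are sparse, rebuild the alignment with Jackhmmer on UniRef90, small BFD and MGnify, without masking. Depth can grow by hundreds of times, and a fresh prediction may converge on a fold. That outcome is not assured, and any such fold would need testing against diffraction or NMR data.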